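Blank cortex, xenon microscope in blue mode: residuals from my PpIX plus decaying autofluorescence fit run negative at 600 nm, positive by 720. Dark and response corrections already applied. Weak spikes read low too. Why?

Most likely, red lamp light is leaking through the excitation filter and reflecting off the cortex. Xenon is bright in the far red, where tissue reflects well, so a tiny leak can outweigh autofluorescence and give a rising background that dark and response corrections won't remove. Your decaying term can't follow it, so it overshoots at 600 nm and undershoots at 720. That overshoot probably extends under the 635 nm peak, taking amplitude from weak PpIX spikes.

Replace the decay with a straight line, b₀ + b₁(λ − 660)/60, letting both coefficients take either sign, since the net slope varies between pixels.

To check the source, image a non-fluorescent white standard, such as clean PTFE, in blue mode with the same settings. A signal rising towards 720 nm points to stray light. If it persists with the lamp shuttered, look for room lights or navigation infrared.

The line is an approximation, so if residual structure remains, add curvature or the measured leak, ideally multiplied by the tissue's reflectance spectrum. You can also cut the leak with an extra, well-blocked blue bandpass filter in the illumination path, rated for the lamp's heat.

If the standard looks dark, suspect the autofluorescence shape instead. Haemoglobin absorbs much more at 600 nm than at 720, producing a similar tilt that worsens near vessels. If the line can't follow it, use two or three components derived from measured blank cortex.

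Then refit separate blanks and spikes, looking for flat residuals and proportional recovery. Allow negative PpIX amplitudes during this test, because a non-negative fit hides the bias by clipping blanks to zero. For maps, judge detection by each pixel's amplitude against its fit uncertainty.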